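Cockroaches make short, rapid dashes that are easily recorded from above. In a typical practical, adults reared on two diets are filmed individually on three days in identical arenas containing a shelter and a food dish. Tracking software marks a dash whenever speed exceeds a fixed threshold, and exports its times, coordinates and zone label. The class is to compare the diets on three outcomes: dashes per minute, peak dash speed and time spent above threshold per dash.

Events defined by speed need care when they are used to infer where an animal travels. The slow beginning and end of a journey fall below threshold, so a trip from dish to shelter may be labeled shelter-only. Questions about routes therefore call for reclassifying each event with roughly one second of track added on either side.

In this exercise, all three outcomes are counts or kinematics, and none uses the zone label. The peak speed already lies inside the detected dash, and time above threshold is defined by the detector itself. Adding surrounding track would contribute nothing to these measures, so the ordinary analysis is correct.

Begin by checking the distance calibration and frame rate. Remove tracking jumps, which can pass for very fast dashes, and apply the same smoothing and threshold to both diets.

Next, merge fragments that belong to a single dash. Choose the largest permitted gap by inspecting video, and hold it constant across recordings. Otherwise, a momentary dip in speed will cause one movement to be counted twice.

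For each recording, divide the number of dashes by the minutes of usable tracking. For each dash, take the maximum speed, and divide the number of frames above threshold by the frame rate to obtain the time in seconds.

Then model each outcome as diet × day, with an animal-specific intercept and, if the data support it, a day slope. A count model with the logarithm of tracked time as an offset suits dash frequency. Speeds and times are often skewed and may be better analyzed on a logarithmic scale. The animal terms account for repeated measurements of the same cockroach.

Finally, report the estimated diet differences with uncertainty intervals, together with the threshold and merging rule. These results answer the question of how often, how fast and for how long the insects dash.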